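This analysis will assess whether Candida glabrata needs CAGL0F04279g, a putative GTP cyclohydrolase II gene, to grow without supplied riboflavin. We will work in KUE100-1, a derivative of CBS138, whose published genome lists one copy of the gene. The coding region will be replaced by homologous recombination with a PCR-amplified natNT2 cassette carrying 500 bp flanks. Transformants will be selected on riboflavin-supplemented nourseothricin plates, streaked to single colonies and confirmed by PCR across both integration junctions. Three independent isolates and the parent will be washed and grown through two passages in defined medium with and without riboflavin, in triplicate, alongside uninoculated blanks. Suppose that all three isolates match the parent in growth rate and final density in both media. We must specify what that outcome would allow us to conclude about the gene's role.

Gene replacement with junction PCR was established largely in haploid laboratory Saccharomyces cerevisiae. It relies on there being one copy of the target, so that a correctly placed cassette implies that the gene is gone. C. glabrata is also haploid, but its chromosomes are prone to segmental duplication and aneuploidy, including in laboratory lineages. The single copy in the published CBS138 assembly does not establish the copy number in this KUE100-1 stock or its transformants.

If the region is duplicated, the cassette can replace one copy and give both expected junction products while the other copy continues to supply enzyme. Streaking removes contaminating parental cells but cannot remove a second copy within the same cell. Three independent isolates offer little protection, because all would inherit a parental duplication. Poor riboflavin uptake on the selection plates could also favour transformants that retain the gene.

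Such a duplication would be uncommon at an arbitrary locus, but it must be weighed against the alternatives given this result. GTP cyclohydrolase II catalyses the first committed step of riboflavin synthesis, and no established bypass exists in these yeasts. Losing the only such enzyme should cause auxotrophy, so completely normal growth makes a surviving copy more plausible than a new route or a mistaken annotation.

Riboflavin carryover is a weaker explanation. Stored flavins could support a few divisions, but would hardly sustain parental growth rate and yield through washing and two passages at ordinary dilutions.

The outcome would therefore show only that isolates carrying a correctly integrated cassette grow without riboflavin. It would not show that the gene is dispensable, and the likeliest explanation is a retained functional copy. PCR within the coding region, with the parent as a positive control, should come next, followed by sequencing depth or Southern analysis. If a copy remains, it should be deleted with a second marker under generous riboflavin supplementation. Only normal growth with the coding sequence demonstrably absent would support dispensability.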